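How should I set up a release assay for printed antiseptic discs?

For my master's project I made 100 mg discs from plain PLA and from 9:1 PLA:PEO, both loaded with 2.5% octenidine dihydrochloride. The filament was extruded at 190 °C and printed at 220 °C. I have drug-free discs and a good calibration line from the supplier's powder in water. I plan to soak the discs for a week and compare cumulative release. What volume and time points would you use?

Settle the medium first, because it can change your answer far more than the schedule. After exposure to about 220 °C, octenidine can become sparingly soluble in water while remaining antimicrobial. A PLA:PEO print may then release almost none of its drug into water and nearly all of it into surfactant. Plain PLA tends to retain most in either, so water could make your materials look identical.

1. Reproduce the heat history on some powder, using 190 °C for your extrusion time and then 220 °C for five minutes.
2. Mix 20 g Tween 20 with 980 g water. Measure the treated powder's solubility in this at 37 °C.
3. Weigh each disc and start with 20 mL. The volume must be at least three times the drug load divided by that solubility. With 2.5 mg per disc, increase it if solubility is below 0.375 mg/mL.
4. Set up further discs in water and in simulated wound fluid. Tween shows what can be released, but probably overestimates what a wound gets.
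5. Incubate at 37 °C and 100 rpm. Take 1 mL at 1, 2, 4, 8, 24, 48, 72, 96 and 168 hours, returning 1 mL of fresh, warm medium each time.
6. Measure at 280 nm. Recalibrate in each medium and blank with your drug-free discs, since the media can absorb there. If you use HPLC, check that heated and unheated drug give matching peaks.
7. Calculate the fraction released as (CₙV + vΣCᵢ)/M. Here Cₙ is the current concentration, V the vessel volume, v the sample volume, ΣCᵢ the sum of earlier concentrations and M the measured drug content.
8. Extract the spent discs to complete the mass balance.

If release is high only with surfactant, the medium was the likely limit. If it stays low in Tween and you recover the drug from the disc, the polymer is holding it.

The evidence here is narrow. Loss of HCl is an unconfirmed explanation, and Tween may also help by wetting the polymer. Comparing your powder's water solubility before and after heating is a simple check.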